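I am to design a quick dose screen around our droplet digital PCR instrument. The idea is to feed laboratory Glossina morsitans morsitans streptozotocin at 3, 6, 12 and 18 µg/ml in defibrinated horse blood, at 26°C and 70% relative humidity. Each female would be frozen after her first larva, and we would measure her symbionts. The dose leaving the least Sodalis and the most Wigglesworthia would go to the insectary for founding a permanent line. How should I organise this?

Freezing the mothers that early would remove the observation I need most. All four doses lie within 2.5–20 µg/ml, where the ovaries atrophy and deposition ends after the first cycle. Wigglesworthia density stays normal by qPCR at those doses, and droplets count the same genome copies. I could measure them very precisely and still recommend a sterilising treatment.

The drug probably harms the fly directly, though it might impair Wigglesworthia without reducing its copy number. Either way, I need a lower dose and living mothers.

First, I'll replace the series with 0.5 µg/ml and an untreated group. Under our conditions, that dose preserves fecundity and produces fertile offspring free of Sodalis, so these cages can found the line themselves.

Second, I'll medicate every meal from emergence, feeding three days a week. The females will mate at three to four days old and stay on the drug while breeding.

Third, I'll log deaths and larvae, and compare larvae per surviving female between groups for each cycle. No breeding female goes into the freezer before I have counted through cycle two.

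Fourth, I'll save every pupa in pots labelled by cycle. At this dose, it is the offspring that tell me about clearance, so I'll sample each cohort for Sodalis qPCR and microaerophilic culture. Untreated flies will be my positive controls.

Fifth, I can use the droplet instrument for Wigglesworthia and Wolbachia, dividing each symbiont's genome copies by host genome copies and comparing with controls of the same age. That would reveal a real loss of Wigglesworthia, which would also damage fertility.

Finally, I'll intercross the cleared cohorts on drug-free blood and arrange a recheck every two weeks.

My instruction to the insectary will be 0.5 µg/ml in every meal, with fertility judged from at least two cycles of larval counts.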